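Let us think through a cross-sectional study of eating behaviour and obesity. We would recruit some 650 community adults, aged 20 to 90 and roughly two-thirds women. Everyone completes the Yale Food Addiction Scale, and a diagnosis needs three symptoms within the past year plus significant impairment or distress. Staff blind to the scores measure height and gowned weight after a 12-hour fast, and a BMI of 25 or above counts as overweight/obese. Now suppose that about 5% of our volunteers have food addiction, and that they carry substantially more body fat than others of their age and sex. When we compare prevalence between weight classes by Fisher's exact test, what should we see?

Five percent of 650 gives about 33 people with food addiction, and if they carry substantially more fat than their peers, most should have a BMI of 25 or above.

BMI does mix fat with lean mass, so some muscular people will count as overweight and some older people with little muscle as normal. To create the association, though, food addiction would have to go with extra lean mass instead of fat, whereas you have stipulated extra fat. Misclassification should mostly blur a real difference, and BMI tracks fat well enough in community adults that it is unlikely to erase a large one.

The small number of cases limits precision, but should suffice. As a rough illustration, if 60% of volunteers are overweight or obese and that group contains 28 of the 33 cases, you would compare 28 of 390 with 5 of 260, giving p below 0.01.

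You should therefore see higher prevalence in the overweight/obese class, roughly 7% against 2%, and Fisher's test will probably be significant, with a wide interval around the ratio. That would establish an association, leaving its causal direction open.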